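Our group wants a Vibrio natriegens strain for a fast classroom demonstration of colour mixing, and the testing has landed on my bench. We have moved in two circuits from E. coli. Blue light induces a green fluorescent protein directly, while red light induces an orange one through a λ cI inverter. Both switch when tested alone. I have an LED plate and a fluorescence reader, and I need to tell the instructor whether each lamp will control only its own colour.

The wiring diagram says yes, but it hides what accumulates in the cells. Orange off means cI high, and that repressor can lower another circuit's output without any planned connection. So my tentative forecast is weak green under blue alone and stronger green under both lamps. Reasoning only from protein load would give me the opposite forecast.

I will note the expected cI beside every well of a two-lamp intensity series, including darkness and very faint red, and read both colours. After correcting for background and dividing by OD, I will compute green with red divided by green without red at the same moderate blue. A ratio over one suggests the repressor, a ratio under one suggests orange burden, and a ratio around one leaves cancellation possible.

I also need a version with the inverter taken out. If green then ignores red, the inverter is the likely culprit, bearing in mind that orange will switch backwards and may be much fainter. The supporting evidence is slim and comes from E. coli, so only these measurements can settle it for Vibrio.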